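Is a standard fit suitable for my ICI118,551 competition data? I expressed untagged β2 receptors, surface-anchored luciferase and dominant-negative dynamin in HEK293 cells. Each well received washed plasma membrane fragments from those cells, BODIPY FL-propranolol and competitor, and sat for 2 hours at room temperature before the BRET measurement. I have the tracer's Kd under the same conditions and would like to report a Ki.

Your signal arises when luciferase transfers energy to tracer bound to nearby receptors, so it reflects receptor density and occupancy. In living cells at room temperature, low ICI118,551 concentrations can raise it despite dominant-negative dynamin, possibly through receptor delivery to the surface, and incubation on ice is the remedy. You used washed membrane fragments, which have no such trafficking, so room temperature is fine. Subtract the tracer-free background, normalize to tracer alone, and fit the usual one-site curve. With binding at equilibrium, report Ki = IC50/(1 + [tracer]/Kd).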